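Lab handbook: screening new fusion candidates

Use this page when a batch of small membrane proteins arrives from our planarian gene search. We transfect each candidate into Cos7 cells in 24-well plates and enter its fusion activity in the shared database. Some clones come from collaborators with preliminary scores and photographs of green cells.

1. Score each ORF untagged and alone on its transcript, because downstream IRES-GFP can mask weak fusion even in green cells.
2. Repeat collaborators' IRES negatives this way before tagging anything, because tags can also suppress activity.
3. Give GFP, empty vector and a known fusogen their own wells to check transfection, background and the cells' ability to fuse.
4. Stain nuclei and F-actin so that syncytia are visible without a reporter.
5. Image any IRES version alongside at matching times, because evidence for masking is slim and candidates may differ.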